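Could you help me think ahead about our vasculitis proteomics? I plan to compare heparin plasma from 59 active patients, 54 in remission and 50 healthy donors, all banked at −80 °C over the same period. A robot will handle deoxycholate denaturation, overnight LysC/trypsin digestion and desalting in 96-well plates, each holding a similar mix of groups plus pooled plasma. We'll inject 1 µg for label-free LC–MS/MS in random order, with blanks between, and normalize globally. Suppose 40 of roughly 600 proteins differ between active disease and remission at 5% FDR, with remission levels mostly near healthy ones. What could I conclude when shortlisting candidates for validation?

Let's start with whether handling could manufacture those 40 differences. Storage time, plate and instrument drift can all shift protein measurements, but to mimic disease they must track the groups. We banked over the same period, balanced the plates and randomized injections, so they should mostly add noise. Unless the pooled plasma shows substantial drift, we might lose some subtle differences, but we shouldn't gain a convincing false signature.

Next, we inject equal peptide mass and normalize globally, so we measure relative abundance. Would inflammation move the reference? Falling albumin can nudge other proteins upward when loading is fixed, but median-type normalization largely removes that shared shift if most proteins are stable. With 40 of 600 changing, that assumption looks reasonable.

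Then we ask what travels with active disease. Acute-phase responses, reduced kidney function and glucocorticoids can each change plasma proteins substantially, and general inflammation probably explains several hits. Remission levels near healthy ones fit an activity marker, although they don't establish specificity for vasculitis. That affects how we rank the candidates.

So we can conclude that these 40 proteins are credible candidates associated with active disease, with roughly two false discoveries expected. We'd favour large effects supported by several peptides, a return towards healthy levels, and associations that persist after accounting for treatment and kidney function, especially those adding information beyond CRP. Then we'd take that shortlist into a targeted assay in independent patients, including infection controls and paired active and remission samples where possible.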